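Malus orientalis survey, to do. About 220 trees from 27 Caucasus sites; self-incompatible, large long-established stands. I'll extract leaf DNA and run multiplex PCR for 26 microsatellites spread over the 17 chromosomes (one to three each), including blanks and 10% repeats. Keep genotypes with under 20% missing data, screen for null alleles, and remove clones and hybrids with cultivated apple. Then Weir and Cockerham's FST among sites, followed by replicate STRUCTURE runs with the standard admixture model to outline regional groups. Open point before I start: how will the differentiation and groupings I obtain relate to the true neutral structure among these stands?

I'll start with what a sampled tree has been through. It grew from an outcrossed seed, with pollen carried by insects and fruit moved by animals, in a stand large enough for drift to be slow. Its leaf still carries that inherited genotype. Poor storage could degrade the DNA and cause dropout, but prompt drying, the repeats and the null allele screen should keep that small. Clones and cultivated ancestry are already dealt with.

Could the markers be reporting something other than independent neutral histories? With one to three per chromosome, most are unlinked, and generations of outcrossing in large stands should have erased associations between all but very close pairs. An occasional locus might lie near a selected gene, such as the self-incompatibility locus, but several would have to be strongly affected to redirect a 26-locus result. That seems unlikely.

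I also wonder about high microsatellite diversity, which limits FST. If within-site heterozygosity is roughly 0.8, the ceiling is about 0.2. That matters when comparing with other marker types, but mutation would have to rival migration to seriously obscure the pattern, and in connected apple stands migration probably dominates.

Finally, I have only about eight trees per site. Weir and Cockerham's estimator corrects for sample size, so individual pairwise values will be noisy while the overall estimate should be sound. STRUCTURE may miss very weak divisions or split a geographic gradient into clusters, so I'll read mixed memberships alongside the map.

I expect the results to reflect the true neutral structure reasonably faithfully, and I can proceed as planned. Most variation will probably lie within stands, with low to modest FST, roughly a few hundredths, and a few broad regional groups with admixed boundaries. I can trust the overall differentiation and the groups that recur across runs, while treating the exact cluster number as approximate.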